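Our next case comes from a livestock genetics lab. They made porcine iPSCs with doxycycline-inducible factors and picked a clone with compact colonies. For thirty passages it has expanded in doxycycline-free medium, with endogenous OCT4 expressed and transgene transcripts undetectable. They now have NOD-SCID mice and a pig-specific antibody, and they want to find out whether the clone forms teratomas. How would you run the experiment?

A teratoma arises when injected pluripotent cells keep multiplying while some of their descendants differentiate. Whatever you eventually see on the slide therefore depends on something having sustained that growth.

Sometimes that something is the drug. If pig cells need induced factors to renew themselves in the dish, even a sizable graft may shrink rapidly once induction ends. With such cells, you would keep the mice on doxycycline until the mass was nearly a centimeter across, then allow only about a week off before collection.

Now look at how this clone lives. It has gone thirty passages without the inducer, and its transgenes are silent. There is no drug support for it to lose.

So run the ordinary assay. Inject the cells, give normal drinking water, measure regularly, and collect at your standard endpoint within humane limits. Examine the histology and stain for βIII-tubulin, smooth muscle actin and SOX17. Use that pig-specific antibody as well, because mouse tissue grows into grafts. If all three germ layers are present and porcine, score the assay positive.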